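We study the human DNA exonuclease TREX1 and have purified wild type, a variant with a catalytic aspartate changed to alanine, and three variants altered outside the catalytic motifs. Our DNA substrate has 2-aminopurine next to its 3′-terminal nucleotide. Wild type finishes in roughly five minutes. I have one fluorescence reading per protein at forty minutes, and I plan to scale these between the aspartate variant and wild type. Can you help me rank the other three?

That scaling could make a badly impaired variant look normal and a weakly active one look dead. Slow enzymes catch up after wild type exhausts its DNA, and you have not shown that the aspartate variant equals zero.

Such controls need checking. For the SARS-CoV-2 nuclease mutant nsp14 D90A/E92A, laboratories disagree about whether any activity remains. That mixed evidence cannot predict what TREX1 will do, so measure your own proteins.

1. Define zero with DNA lacking enzyme, and treat the aspartate variant as another unknown.
2. Record continuous traces in your usual magnesium buffer at matched enzyme concentrations, exciting at 310 nm and reading at 380 nm.
3. Continue far beyond the wild-type plateau. Your reporter is released by the second excision, so a slow variant may have a long lag.
4. Measure equimolar intact DNA and free reporter, and calculate conversion as (F − F_DNA)/(F_free − F_DNA).
5. Rank by the lags and subsequent linear slopes per unit enzyme. This change is likely to matter most. Conversion at time t is approximately 1 − exp(−3rt/T), where r is the relative rate and T is the time wild type needs to reach 95%. A hypothetical variant ten times slower would be about 90% finished at your endpoint. Let the measurements set the order, since substitutions outside the motifs can be the most disabling.
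6. Check each preparation on a gel, especially if the aspartate variant rises. With a partner-dependent enzyme such as nsp14, you would assay separately purified subunits alone and together before blaming contamination. TREX1 needs no partner, so that test does not apply. An independent purification is a useful check, but a faint rise alone cannot distinguish intrinsic activity from a contaminant or wild-type carryover.

For the weakest proteins, report whether activity was detected, and give the conditions and detection limit.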